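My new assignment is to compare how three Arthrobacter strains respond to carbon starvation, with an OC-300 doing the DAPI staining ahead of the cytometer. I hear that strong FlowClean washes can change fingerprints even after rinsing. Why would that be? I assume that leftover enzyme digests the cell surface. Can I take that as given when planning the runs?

The effect itself is real: neat or 10% FlowClean slightly shifts live Kocuria rhizophila fingerprints despite two rinses. Protease in residual droplets is the best candidate, but I cannot treat it as settled, and culture variation may contribute. Either way, 1% avoids that shift and cleans about as well as 10%.

Arthrobacter might behave differently. I will split each strain's culture and alternate samples with blanks under water, 1% and our present wash. If 1% in ultrapure water, rinsed twice, preserves the water-only fingerprints and roughly matches the lowest background-corrected carryover, I will use it.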